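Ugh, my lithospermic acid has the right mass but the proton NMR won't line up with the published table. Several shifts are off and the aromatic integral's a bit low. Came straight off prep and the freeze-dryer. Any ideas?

Most likely you have the right compound in a different ionisation state from the published one. Lithospermic acid has two carboxyl groups and can come off prep as the free acid, a partial salt or with leftover modifier, all giving the same mass. Check that the paper used your solvent and the free acid, and check referencing if everything is off by the same amount.

The quickest test is to add 1 to 2 µL of TFA to the tube and rerun. If the shifts move towards the table, especially the methines near the acids, that's your answer. To convert the batch, load it in dilute acid onto a C18 cartridge, wash with 0.1% formic acid, elute with aqueous acetonitrile and freeze-dry.

The low integral may just be incomplete relaxation, so use a 10 second delay and a 30 degree pulse, and normalise to the alkene doublet near 6.3 ppm. You should have eight aromatic protons plus two alkene protons. If you're in DMSO-d6 and still short, add a few microlitres of D2O and recount, since aromatic and oxymethine signals in this family can broaden out of sight while the rest stay sharp. Warming that tube to 50 °C, including for HSQC and HMBC, also helps if exchange is responsible. If particular signals remain broad or weak, suspect trace iron or copper, which catechols pick up readily. Add a little EDTA before the same cartridge cleanup.

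If the lines are sharp and still in the wrong places after acidifying, consider an isomer, since salvianolic acids H and I share its formula. Couplings are more reliable than shifts here. Look for the dihydrobenzofuran pair, doublets of about 4 to 5 Hz near 5.9 and 4.4 ppm in methanol-d4. If they are truly absent, you probably have a different skeleton, while a clearly different coupling suggests a stereoisomer. HSQC and HMBC, or co-injection with a standard, would be my fallback.

Don't leave it sitting in acidified methanol, because it will slowly esterify. Run it the same day, then store it dry, cold and dark.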